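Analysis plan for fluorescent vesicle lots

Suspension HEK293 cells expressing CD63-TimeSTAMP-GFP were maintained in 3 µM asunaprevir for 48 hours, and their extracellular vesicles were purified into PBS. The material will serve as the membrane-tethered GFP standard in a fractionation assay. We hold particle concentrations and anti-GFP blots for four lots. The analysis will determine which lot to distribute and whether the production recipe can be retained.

Production in asunaprevir is a drawback when soluble cargo is required, because the NS3 linker remains largely uncut in isolated vesicles even after drug removal. This standard calls for GFP that stays on its anchor, so the inhibitor will remain in the recipe.

We will normalize unsaturated band intensities to particles loaded and calculate the intact fraction as fusion/(fusion + free). Among lots with negligible free GFP, we will distribute the one with the most full-length protein per particle. A thawed aliquot will be blotted to confirm its integrity before shipment.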